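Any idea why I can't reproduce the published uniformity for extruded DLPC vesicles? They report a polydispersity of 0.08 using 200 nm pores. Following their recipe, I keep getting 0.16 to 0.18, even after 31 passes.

My best bet is that their 0.08 was measured differently. A DLS PDI of 0.16 to 0.18 is ordinary for 200 nm pores, and more passes are unlikely to lower it. I'd check these in order:

- Their figure may be (SD/mean)² from electron microscopy, a single fitted DLS peak or NTA converted to intensity weighting with a thin-shell model, all of which can fall well below the cumulant PDI. Unconverted, number-weighted NTA usually comes closer. Check their methods, including scattering angle, and compare the same quantity.
- You may have more multilamellar vesicles, which readily survive 200 nm pores. Dry the film under vacuum for at least two hours, hydrate at 1 to 5 mg/mL and add ten freeze-thaw cycles before 21 passes. Room temperature is fine for extruding DLPC.
- Dust or multiple scattering may be inflating the reading. Remeasure at about 0.1 mg/mL in filtered hydration buffer, alongside 100 nm latex, which should give a PDI below 0.05.
- The membrane may be torn or leaking, particularly if you feel little resistance. Stack two fresh ones and collect from the syringe opposite the one you loaded.

Reading their methods and remeasuring your current sample will tell you whether a new preparation is worthwhile. If you need a DLS PDI below 0.1 and can accept vesicles of roughly 110 to 130 nm, finishing through 100 nm pores is the most dependable route.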